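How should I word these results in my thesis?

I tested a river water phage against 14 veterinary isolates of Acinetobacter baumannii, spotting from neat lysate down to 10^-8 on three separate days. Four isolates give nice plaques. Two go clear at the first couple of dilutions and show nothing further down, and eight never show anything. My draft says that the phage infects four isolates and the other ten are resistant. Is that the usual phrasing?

**Best answer**

Grow a small dose of the phage with each of those ten isolates through serial broth cultures, and titre it on one of your four plaquing isolates, before writing "resistant". With this species, a phage can reproduce in liquid despite leaving the lawn intact. Your two clearing isolates could go either way, since concentrated lysate can clear bacteria without reproducing. Three days of spotting only show that the agar result is consistent.

Use whichever of the four gives the most countable plaques as your indicator. Don't titre back onto the isolate being tested, or you will run into the original problem again. The four need no passaging themselves.

On day zero, put 60 µl of overnight culture into 6 ml LB with about 10^4 PFU/ml phage, making three tubes per isolate. Also prepare a known host with phage, phage without cells, and each isolate without phage. The last tells you whether its own prophages or inhibitors mark the indicator. Shake everything at 37°C.

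On days one and two, take a sample and then move 60 µl into 6 ml fresh LB. On day three, take a final sample. Filter each sample, or use chloroform if your phage tolerates it, and spot dilutions on the indicator.

Dilution alone leaves at most 10^4/100^2, or 1 PFU/ml, and one plaque in a 5 µl drop represents 200 PFU/ml. If counts stay detectable and far above the cell-free tube, and the controls are clean, write "replicates in liquid". If they vanish while the known host amplifies the phage, write "no infection detected". Go back to your original stock and repeat anything that rises late or in just one tube, as you may have picked up a mutant.

Give plates and broth their own columns. Don't substitute an OD600 run, because a culture can grow normally while releasing phage.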